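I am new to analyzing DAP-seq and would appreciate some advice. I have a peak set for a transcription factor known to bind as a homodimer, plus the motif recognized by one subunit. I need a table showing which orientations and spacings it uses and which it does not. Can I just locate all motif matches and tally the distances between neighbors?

That tally works for well-separated halves. With a gap of roughly 0–1 bp, however, one half may no longer resemble your motif, leaving even the dominant arrangement uncounted. Before entering "not used", derive whole-site matrices, with neither half constrained, from high-throughput SELEX using full-length protein and long random inserts. Compare their hits in peaks and shuffled peaks. Then replace the informative bases in any unusual half of a matrix. A steep loss of hits supports that half's contribution. How widespread this behavior is remains unknown, so check each factor individually.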